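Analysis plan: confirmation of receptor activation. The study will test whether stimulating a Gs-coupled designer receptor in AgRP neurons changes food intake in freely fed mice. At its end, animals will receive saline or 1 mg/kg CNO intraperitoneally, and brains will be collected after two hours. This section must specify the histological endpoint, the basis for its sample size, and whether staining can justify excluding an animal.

Convention would exclude c-fos-negative animals, but that would remove true responders. Under these conditions, Gs activation raises phosphorylated CREB (pCREB) without detectably raising c-fos, the reverse of Gq activation. Our own suspicion is that CREB phosphorylation alone is too weak a stimulus for Fos here.

The endpoint will be each mouse's percentage of receptor-positive cells containing pCREB, compared between CNO and saline, with CNO-treated reporter-only controls. A pilot of three mice per treatment will provide the pCREB difference and variance for sizing the histology. Food intake will be powered separately. No animal will be excluded for absent c-fos.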